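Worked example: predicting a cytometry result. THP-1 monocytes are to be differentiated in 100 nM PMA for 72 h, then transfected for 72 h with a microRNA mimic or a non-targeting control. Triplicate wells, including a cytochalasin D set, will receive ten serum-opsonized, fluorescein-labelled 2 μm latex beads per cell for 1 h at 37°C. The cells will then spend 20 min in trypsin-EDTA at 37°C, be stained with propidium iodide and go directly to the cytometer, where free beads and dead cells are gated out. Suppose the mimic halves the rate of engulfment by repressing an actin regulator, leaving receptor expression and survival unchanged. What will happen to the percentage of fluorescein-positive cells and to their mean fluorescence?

If this experiment missed a real halving of engulfment, the first suspect would be beads attached to the outside of cells. Receptor expression is unchanged, so binding would continue, and gating out free beads would not remove that signal. To hide the effect, however, surface beads would have to remain in numbers comparable to the internal ones. Twenty minutes in warm trypsin-EDTA cleaves opsonins and susceptible receptors and disrupts cation-dependent integrin binding, so it should release most of them. Your cytochalasin D wells also reveal what survives this treatment. If they are nearly negative, surface binding is an unlikely explanation for the signal.

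What that control cannot see is the fate of fluorescein after engulfment. Exposed fluorescein dims in acidic phagosomes, although dye embedded in the latex is largely protected. To change the conclusion, dimming would have to push bead-containing cells into the negative gate or differ considerably between treatments. A 2 μm bead is normally far brighter than cellular autofluorescence, and nothing here suggests that the mimic alters acidification. I would expect at most a broadly shared loss of brightness.

The two readouts will not scale directly with rate, because a cell counts as positive whether it holds one bead or several. As a rough Poisson illustration, going from two beads per cell to one lowers the positive fraction from 86% to 63%, and the average load among positive cells from 2.3 to 1.6. At low uptake, the percentage nearly halves while positive cells, mostly holding one bead, barely dim.

You should therefore see both the percentage of positive cells and their mean fluorescence fall, each by less than half, with the cytochalasin D set lower still. Background-subtracted mean fluorescence across all live cells should fall by about half, provided uptake stays roughly linear over the hour, and is your closest measure of the change in engulfment.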